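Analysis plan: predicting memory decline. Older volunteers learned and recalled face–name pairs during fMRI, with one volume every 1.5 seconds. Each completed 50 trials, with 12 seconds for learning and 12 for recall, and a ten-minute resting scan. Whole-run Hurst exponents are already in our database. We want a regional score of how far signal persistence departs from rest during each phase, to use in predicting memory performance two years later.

Each score will be a spliced phase exponent minus the same region's spliced resting exponent. The stored values will not serve as baselines. Joining short segments generally lifts a task exponent towards that of segmented rest, so mixing the two kinds would build a processing effect into the predictor.

We will take eight volumes from each phase onset and join them chronologically, giving 400 points. Rest will be cut into eight-volume pieces, shuffled and joined to equal length. We will cumulatively sum each demeaned series, remove quadratic trends in windows of size s, and calculate the root-mean-square residual F(s). H will be the slope of log F against log s over small scales that are straight in all conditions.

Scores will remain regional, because global differences may be only hundredths even where local ones reach tenths. They will be interpreted as short-scale structure. Since evidence for the rise is limited, we will measure it in this cohort, and confirm that shuffling single volumes gives H near 0.5 before fitting the prediction model.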